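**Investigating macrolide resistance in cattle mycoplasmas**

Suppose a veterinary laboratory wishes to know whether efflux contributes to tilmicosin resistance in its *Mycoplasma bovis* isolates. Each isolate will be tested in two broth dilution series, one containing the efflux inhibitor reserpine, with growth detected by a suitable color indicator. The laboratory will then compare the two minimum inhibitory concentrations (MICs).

The comparison requires a reserpine dose that leaves growth normal, since poor growth can lower an apparent MIC and imitate blocked efflux. In the ATCC 25934 lineage of *M. hyopneumoniae*, in one medium, the customary 20 µg/mL addition is inhibitory on its own, whereas 5 µg/mL permits normal growth and still exposes large shifts. For *M. bovis*, this is a hazard to check for.

Prepare replicate antibiotic-free cultures at 10⁶ CFU/mL with 5, 10 and 20 µg/mL reserpine. Include solvent controls for each dose, untreated culture and sterile medium, and compare them when the untreated culture changes color. Delay confined to reserpine wells implicates the compound. Delay in solvent wells too calls for repeating with less solvent or a different one. Verify the highest dose without delay by counting colonies daily for 96 hours.

Run the paired MICs at that dose, which may be 20 µg/mL, with equal solvent. Provided the reserpine-only, solvent-only and untreated controls turn together, report a repeatable fall of fourfold or more as suggestive of efflux.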